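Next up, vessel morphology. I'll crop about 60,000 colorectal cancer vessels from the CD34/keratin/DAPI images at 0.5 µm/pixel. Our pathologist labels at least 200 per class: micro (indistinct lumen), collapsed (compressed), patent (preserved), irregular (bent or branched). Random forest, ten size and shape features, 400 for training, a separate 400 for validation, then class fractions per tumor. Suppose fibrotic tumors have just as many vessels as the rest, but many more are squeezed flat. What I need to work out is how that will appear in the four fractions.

A flattened vessel keeps its CD34-positive endothelium, so it is still cropped and counted. Its outline becomes long and thin, with low circularity and little lumen. A vessel 20 µm across would flatten to roughly 30 µm long, or 60 pixels, which size and shape features can readily separate from a small, compact micro vessel or an open, patent one.

The labels do rest on one pathologist's eye, and another observer might place borderline vessels differently. That would move the absolute fractions somewhat. However, the same classifier applies the same boundaries to every tumor, and it sees only vessel geometry, not the surrounding fibrosis. To hide a large shift, the labels would have to barely distinguish flat from open vessels, which is one of the easiest distinctions here, and such inconsistency would show in the 400 validation vessels. Ordinary labeling noise will narrow the gap a little without changing its direction.

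The four fractions sum to one and total counts are equal, so whatever collapsed gains, the other classes lose. Most should come from patent vessels, which have an open lumen to lose. For illustration, flattening half of a 30% patent fraction would take patent to 15% and collapsed from 10% to 25%.

Fibrotic tumors will show a clearly higher collapsed fraction and a lower patent fraction, with micro and irregular changing comparatively little and total vessel density unchanged.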